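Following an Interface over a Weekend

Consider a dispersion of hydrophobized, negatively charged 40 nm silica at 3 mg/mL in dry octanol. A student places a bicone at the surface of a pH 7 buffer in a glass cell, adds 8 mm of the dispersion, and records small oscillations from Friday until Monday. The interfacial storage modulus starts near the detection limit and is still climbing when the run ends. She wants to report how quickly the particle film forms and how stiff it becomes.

Most people would first repeat the run with presaturated liquids to eliminate drift from water transfer. However, dissolved water appears to weaken repulsion between the particles, so presaturation can make them aggregate and sink from the start. The interface is usually negative and may repel this silica, yet sediment resting above it still resists the bicone. A rise that survives presaturation therefore does not demonstrate adsorption.

The Stokes velocity, v = Δρgd²/(18η), is equally misleading. With density difference Δρ, gravitational acceleration g, diameter d and oil viscosity η, it predicts micrometers per day for single particles, but aggregates fall much faster. Proceed as follows.

1. Stand dispersions in dry, partly wet and saturated octanol, and in dry octanol over buffer, for the whole weekend. Use glass and 8 mm of oil, since plastic tubes may hide settling. Track haze and supernatant concentration.

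2. Estimate the deposit in monolayers as N ≈ ΔcH/(0.6ρd), where Δc is the mass concentration lost, H the oil depth and ρ the particle density. Taking ρ as 2,000 kg/m³, a 10% loss here would give about 50 monolayers.

3. If water promotes settling, start with dried oil and interpret only the period before appreciable deposition. Do not report amplitude sweeps on sediment as film properties.

4. Measure pendant drop tension against a particle-free blank at several pH values, ideally with positive particles as a control. A decrease supports adsorption once impurities are excluded, although unchanged tension cannot exclude sparse adsorption.

5. If the modulus never levels off, haze develops and tension is unchanged, report probable sedimentation with no evidence of spontaneous adsorption.

This reasoning rests on indirect evidence from one silica/octanol system, with presaturation's effect on the modulus inferred from settling, so establish your own time limits. The conclusion does not cover emulsification, where vigorous mixing can overcome the repulsion.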